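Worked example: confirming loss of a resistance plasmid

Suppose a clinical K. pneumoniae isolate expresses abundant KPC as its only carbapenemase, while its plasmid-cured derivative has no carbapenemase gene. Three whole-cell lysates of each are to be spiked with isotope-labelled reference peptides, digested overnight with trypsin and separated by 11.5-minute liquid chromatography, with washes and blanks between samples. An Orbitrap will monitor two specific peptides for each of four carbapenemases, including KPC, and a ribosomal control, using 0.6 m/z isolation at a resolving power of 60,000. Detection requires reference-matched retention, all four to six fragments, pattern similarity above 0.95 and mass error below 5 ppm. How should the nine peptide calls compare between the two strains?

Start with what each strain can make. The parent produces abundant KPC, so digestion will release both KPC peptides in readily detectable amounts. The cured derivative can make neither. Neither strain makes the other three carbapenemases, which accounts for six more peptides, and both contain ribosomes. The labelled references appear in every sample, but their different masses distinguish them from the bacterial peptides.

A whole-cell digest is crowded, and in an 11.5-minute separation many peptides will elute together. Could one of them pass for a missing target? It would need to elute with the reference, fall within the 0.6 m/z isolation window, and yield all four to six fragments in the right proportions, each within 5 ppm. For a fragment at m/z 800, that allows an error of only 0.004. An unrelated peptide may occasionally contribute one matching fragment, but reproducing the whole set is very unlikely for peptides chosen to be specific. Co-elution should therefore leave the calls unchanged.

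The negative calls will also be meaningful. The ribosomal peptide shows that bacterial protein was extracted and digested, while the labelled KPC references show that the instrument could see those sequences in the cured strain's lysate.

All three replicates of each strain should agree. **The parent should be positive for three of the nine peptides, namely both KPC peptides and the ribosomal control, and the cured derivative should be positive for the ribosomal control alone. The other six should be negative in both, so only the two KPC calls differ.**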